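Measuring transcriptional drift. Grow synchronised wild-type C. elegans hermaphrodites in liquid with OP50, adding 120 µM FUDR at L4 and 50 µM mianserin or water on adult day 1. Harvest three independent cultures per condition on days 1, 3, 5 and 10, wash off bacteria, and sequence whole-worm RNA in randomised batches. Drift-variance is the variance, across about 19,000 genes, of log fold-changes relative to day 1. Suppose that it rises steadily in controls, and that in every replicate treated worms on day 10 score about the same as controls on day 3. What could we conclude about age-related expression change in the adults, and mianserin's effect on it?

Independent cultures and randomised batches make a technical trend unlikely. FUDR prevents hatching, but the adults still carry some eggs, so could egg RNA produce this pattern? It would have to change progressively through day 10, with mianserin holding it near its day 3 state. However, FUDR from L4 curtails germline proliferation and arrests embryos early in both groups, and ten or so eggs occupy roughly a tenth of an adult's volume or less. Egg production is also largely over by about day 5, so its contribution should appear early and level off, whereas control drift keeps climbing. Eggs may affect some embryonic transcripts, but they are unlikely to explain the sustained rise or so large a treatment difference.

We can conclude that adult gene expression moves progressively away from its day 1 pattern with age, and that mianserin reproducibly attenuates this change. By this measure, treated worms accumulate about as much drift in nine days as controls do in two, a delay of roughly a week.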